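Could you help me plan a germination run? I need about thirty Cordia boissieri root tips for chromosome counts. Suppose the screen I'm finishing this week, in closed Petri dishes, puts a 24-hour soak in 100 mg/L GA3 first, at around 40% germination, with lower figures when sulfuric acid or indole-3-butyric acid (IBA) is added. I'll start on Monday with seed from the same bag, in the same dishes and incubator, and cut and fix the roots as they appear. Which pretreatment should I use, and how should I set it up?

Use the GA3 soak alone. A dish ranking can mislead when it is used to choose a treatment for seed sown in watered outdoor containers. Your roots will be harvested straight from dishes, using the same lot right away under the conditions of the screen, so the screen measures exactly what you need.

1. Work out the quantity from your final dish count. Divide the number of tips required by the fraction germinating, allowing one primary root per germinated seed. At 40%, that is 30 / 0.40 = 75 seeds. Starting about 100 leaves room for tips that are damaged or give poor spreads.

2. Prepare enough 100 mg/L GA3 to cover the seed, making it up as you did for the screen. For 500 mL, you need 50 mg of GA3.

3. Soak the seed for 24 hours at room temperature, stirring twice. Drain it and let it dry. Leave out the acid and IBA, since both add work and lower germination in your dishes.

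4. Lay the seed out with the same substrate, water volume and number per dish as before. Close and date the dishes, and keep the incubator's temperature and light settings unchanged.

5. Keep the substrate moist and inspect the dishes regularly. Your screening records will tell you when the first roots are due, and from then on you should look daily so that you catch each one young.

6. Cut each tip when the root reaches the length your cytology protocol specifies, and take it directly through your usual preparation and fixation. Remove the sampled seed so that it is counted only once, and return the rest to the incubator.

Put the hundred seeds in to soak on Monday, plate them on Tuesday once they are dry, and harvest until you have thirty good tips.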